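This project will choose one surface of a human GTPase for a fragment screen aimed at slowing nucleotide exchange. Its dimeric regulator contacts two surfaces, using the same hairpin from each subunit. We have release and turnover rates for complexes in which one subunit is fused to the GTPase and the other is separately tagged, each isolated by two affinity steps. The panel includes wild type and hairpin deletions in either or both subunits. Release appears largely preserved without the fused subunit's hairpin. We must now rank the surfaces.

The usual analysis would discard the surface whose hairpin can be deleted with little effect, but this could discard the better target. A hairpin outside the dimer interface may anchor the assembly through the GTPase. Its loss can release the unfused subunit after purification, generating wild-type dimers that may hide the defect. Ranking will therefore depend on verified integrity.

1. We will complete the four-construct panel with GTPase alone and unfused mixtures as controls.

2. We will inspect gels of early and late fractions from the second affinity step. Late enrichment of the unfused chain will flag doubly tagged homodimers. Only early, stoichiometric pools will qualify.

3. Samples will be gel-filtered cold and assayed promptly. Existing measurements on material handled otherwise will be repeated.

4. The primary eligibility test will be size exclusion with multiangle light scattering, performed on every construct in assay buffer at assay temperature. Passing requires a single species of the calculated mass. Free regulator dimer or assemblies near twice that mass will count as failure, regardless of activity or elution volume.

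5. We will compare binding, release and turnover with the controls. Conflicting readouts, or resemblance to the unfused wild-type mixture, will prompt investigation. For eligible constructs, retained activity will be calculated from rates as (single deletion − double deletion)/(wild type − double deletion).

6. If both single deletions remain intact without subunit exchange, the surface whose hairpin deletion lowers activity more will rank first. Failed constructs will be reported as mixtures and excluded, since even low activity could reflect disassembly. If only the mutant retaining the fused hairpin passes, and it is fully active, that hairpin is sufficient and its surface will take priority. If neither passes, selection will wait.

Masking cannot be established from dissociation alone, and its size varies between systems. We will assess its plausibility by titrating free wild-type regulator into the double deletion, and will apply no assumed correction factor.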